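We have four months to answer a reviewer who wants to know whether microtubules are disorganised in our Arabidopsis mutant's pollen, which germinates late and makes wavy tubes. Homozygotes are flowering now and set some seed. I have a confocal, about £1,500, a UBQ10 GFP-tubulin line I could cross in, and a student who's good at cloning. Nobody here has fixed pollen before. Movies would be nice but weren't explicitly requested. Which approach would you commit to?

I'd commit to tubulin immunofluorescence on mutant and wild-type pollen grains and tubes. It answers the question with plants you already have, whereas crossing needs two generations to recover homozygotes. Your UBQ10 reporter may also be weak in pollen, and tagged tubulin often stays diffuse there, especially in grains, even with a pollen promoter.

1. Order a monoclonal anti-alpha-tubulin such as DM1A, a fluorescent secondary and wall enzymes, which should fit your budget. Sow more of both genotypes.
2. Spend the first month practising on wild type. Germinate for three to six hours, then fix for an hour in fresh 4% formaldehyde in 50 mM PIPES, 5 mM EGTA and 2 mM magnesium sulphate, pH 6.9, with 10% sucrose. Work at room temperature, as cold depolymerises microtubules.
3. On poly-L-lysine slides, try 1% cellulase with 0.1% pectolyase for 5 to 15 minutes, then 0.1% Triton and a BSA block. Apply primary at about 1:200 overnight. Adjust digestion first if staining is poor.
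4. Compare about 30 tubes per genotype in each of three experiments, scoring orientation and bundling blind. Match tube lengths, because late germination could otherwise masquerade as disorganisation.

As insurance, have the student build LAT52::mCherry-MBD (the MAP4 microtubule-binding domain) now and dip both genotypes, using extra mutant plants given their seed set. MBD can bundle microtubules, so choose matched, moderate expression that leaves wild-type germination and growth normal. Marker performance varies between labs, so check grains and tubes against your staining. T1 pollen can be imaged directly, so movies might just arrive in time. If staining isn't working by week six, approach a pollen lab for help.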